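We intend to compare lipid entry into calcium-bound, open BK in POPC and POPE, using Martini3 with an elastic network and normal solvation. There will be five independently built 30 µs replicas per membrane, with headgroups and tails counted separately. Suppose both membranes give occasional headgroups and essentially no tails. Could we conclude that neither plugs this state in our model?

Most readers would ask whether one unlucky starting arrangement kept lipids out, but five long, independent builds address that.

The other thing to examine is the use of a restrained protein to measure what enters its cavity, since restraints may preserve a state that the protein should leave. Calcium-free BK normally dries, yet can stay wet in Martini3, possibly through the network's stiffness. It then admits too little lipid and shows a composition effect that drying removes.

That error requires a pore that ought to lose its water. Yours is the open, conducting state, whose cavity is hydrated, so a wet pore is the right one to sample.

You could draw that conclusion. Run the normally solvated systems as planned, report headgroup and tail occupancy with errors across replicas, and state that neither lipid plugs open BK in this model on the timescale sampled.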